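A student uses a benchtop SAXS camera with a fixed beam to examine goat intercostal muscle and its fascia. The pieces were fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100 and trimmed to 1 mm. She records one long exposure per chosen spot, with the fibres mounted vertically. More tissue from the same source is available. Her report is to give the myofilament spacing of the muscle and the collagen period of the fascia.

These patterns arise from whatever periodic structure remains after the entire preparation. Side-by-side myofilaments give equatorial (1,0) and (1,1) peaks, while collagen's axial repeat gives meridional orders. Changes in the specimen therefore matter on any instrument.

**1. Which peaks should she expect?**

The collagen orders may be entirely absent, while both muscle peaks survive, broadened, at about 1.4 times native q. Mechanical strength is no guide. Neither is ethanol alone, which can remove muscle peaks while leaving some collagen orders. The embedding step appears responsible for the collagen loss, although the mechanism is unknown.

**2. How should she obtain the muscle spacing?**

She should first measure unprocessed tissue, since even that sometimes lacks muscle peaks, and a piece removed just before embedding, to locate any loss. The expected changes rest on scant bovine evidence, so she also needs a pilot exposure of goat tissue at her own thickness.

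She then divides the reference positions by 0.7. Native peaks near 0.17 and 0.30 nm⁻¹ suggest starts of roughly 0.25 and 0.43 nm⁻¹, which native windows would miss. She refines these on summed equatorial sectors and fits each exposure with two Gaussians plus background, allowing broad position and width ranges. Finally, she confirms a position ratio near √3 and horizontal scattering, calculates d = 2π/q, and reports the spacing as changed by processing.

**3. What can she report for the fascia?**

She sums its meridional profiles and looks for q = 2πn/D, with D around 64–67 nm. If orders appear, she fits the fifth and sixth, because the third can overlap muscle peaks, and calculates D = 2πn/q. An elevated sixth-to-fifth intensity ratio suggests dehydration. If none appear, a forced fit would only describe noise. She should report no measurable period, infer neither missing collagen nor disease, and measure fascia treated with formalin alone.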